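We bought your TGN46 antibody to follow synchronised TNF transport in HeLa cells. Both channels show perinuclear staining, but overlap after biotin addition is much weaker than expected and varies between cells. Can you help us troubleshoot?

The most likely cause is timing. TNF passes through the TGN briefly, and cells release it at different rates, so much of the perinuclear signal may be in earlier cisternae. Try fixing at 0, 10, 15, 20, 30, 45 and 60 minutes after adding 40 µM biotin in warm medium. Include a sample released at 20°C for two hours to accumulate cargo in the late Golgi. Better overlap there points to timing.

Next, check release. High expressers often clear the ER slowly, so analyse modest expressers or use less DNA. Golgi signal at time zero suggests leakage, which biotin-free medium or avidin during expression can reduce.

To check the antibody, stain untransfected cells alongside GM130. TGN46 should form a crisp ribbon beside it. If staining is weak or diffuse, titrate around the datasheet dilution, starting with 4% PFA for 15 minutes and 0.1% Triton X-100 for five unless the datasheet specifies otherwise.

Even a good experiment gives partial overlap, because cargo and TGN46 can occupy different domains. Collect z-stacks and measure the fraction of TNF within a TGN46 mask in each cell.

If the untransfected cells still stain poorly, send us the lot number, protocol and single-channel images, and use golgin-97 as an independent marker meanwhile.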